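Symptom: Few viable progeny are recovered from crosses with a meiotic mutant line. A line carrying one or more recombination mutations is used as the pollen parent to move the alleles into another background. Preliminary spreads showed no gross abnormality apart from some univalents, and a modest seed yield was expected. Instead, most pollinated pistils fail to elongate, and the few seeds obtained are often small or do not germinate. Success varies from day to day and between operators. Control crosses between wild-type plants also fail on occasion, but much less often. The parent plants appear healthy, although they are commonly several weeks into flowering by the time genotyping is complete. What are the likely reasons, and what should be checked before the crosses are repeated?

The likeliest reason is that the mutant makes little viable pollen. Univalents segregate randomly, so even a few per cell produce many unbalanced spores, explaining both the failed pistils and the small, probably aneuploid seeds. Ageing plants and variable technique probably add to this, as the occasional wild-type failures suggest.

Before repeating, examine mutant and wild-type anthers with Alexander stain and count selfed seed. Then have one operator make about ten crosses each with mutant and wild-type pollen on the same mothers, leaving a few emasculated pistils unpollinated. Failure with mutant pollen alone implicates the donor, failure with both points to the mothers or handling, and seed in unpollinated pistils reveals selfing or stray pollen. If the line carries a repair mutation and is more sterile than its univalents would explain, check anaphase II spreads for fragments, since broken chromosomes can look intact until sister chromatids separate.

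The best fix is to use a heterozygous sibling as the donor and genotype the progeny. Recessive meiotic mutations usually transmit normally, so half will inherit one allele and a quarter will inherit both of two unlinked alleles. Genotype seedlings so that crosses can use early, vigorous inflorescences. Emasculate just before buds open, and pollinate one or two days later with freshly shed pollen, preferably in the morning.

If only homozygotes are available, pollinate heavily on two successive days, make several times more crosses, and try the reciprocal direction. Germinate the seeds on agar, and backcross normal-looking plants to clear any aneuploidy.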